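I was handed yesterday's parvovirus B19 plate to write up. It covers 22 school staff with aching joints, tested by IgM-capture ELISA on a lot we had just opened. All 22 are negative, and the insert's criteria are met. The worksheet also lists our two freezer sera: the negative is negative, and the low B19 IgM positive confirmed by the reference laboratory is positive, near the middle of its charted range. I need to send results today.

Ordinarily one trusts the kit controls, which can mislead if they are biotinylated IgM, since that lights up even with failed antigen or detection antibody. I would worry if those were the only positive wells on a new lot.

Here, though, our confirmed B19 serum came up at its normal low level on the same plate. It could only do that with every reagent working, so that failure is excluded. I have no reason to retest. I will report all 22 as B19 IgM not detected and send them this afternoon.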